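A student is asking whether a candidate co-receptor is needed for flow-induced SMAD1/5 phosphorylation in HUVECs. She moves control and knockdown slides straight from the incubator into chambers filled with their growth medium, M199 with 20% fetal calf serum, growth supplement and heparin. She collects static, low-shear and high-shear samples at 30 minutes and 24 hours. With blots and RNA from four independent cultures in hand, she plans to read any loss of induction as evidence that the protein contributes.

**Question 1. When can that reading mislead, and does the concern apply to her?**

It can mislead when cells are starved and sheared in very little serum. BMP9 then becomes scarce, and a protein that helps capture it may seem indispensable. Endoglin behaves this way: its removal blunts the acute response in 0.2% serum but has no detectable acute effect in 20%.

Her cells stayed in 20% serum throughout. Multiplying 0.20 by roughly 0.5–15 ng/mL gives 100–3,000 pg/mL BMP9, above the half-maximal concentration for ALK1 of about 50 pg/mL. She has created no ligand shortage, so her planned reading is appropriate.

**Question 2. How should she analyze the samples?**

She should make the ordinary comparison between knockdown and control.

1. She confirms depletion at both times and checks that the monolayers stayed intact.
2. She quantifies unsaturated bands and divides pSMAD1/5 by total SMAD1.
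3. She divides each flow value by its matching static value, retaining the original values to reveal baseline changes.
4. She compares log induction between knockdown and control at each shear and time, pairing by culture and reporting confidence intervals.
5. She checks adaptation at 24 hours. High-shear controls should be aligned, with more KLF2 and less pSMAD1/5 than low-shear controls.
6. She measures ID3 and EDN1 transcripts for corroboration, and confirms any effect with a second siRNA or a rescue.

**Question 3. What may she conclude?**

A reproducible loss of induction would show that the protein contributes even with plentiful ligand, and a nearly complete loss would support a requirement. An unchanged response with a narrow interval would argue against a requirement at the depletion achieved. She should report the two times separately, because early and adapted responses can differ, and she should not assume her candidate follows Endoglin's pattern. No redesign is needed, although extending the conclusion to living vessels would require testing there.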